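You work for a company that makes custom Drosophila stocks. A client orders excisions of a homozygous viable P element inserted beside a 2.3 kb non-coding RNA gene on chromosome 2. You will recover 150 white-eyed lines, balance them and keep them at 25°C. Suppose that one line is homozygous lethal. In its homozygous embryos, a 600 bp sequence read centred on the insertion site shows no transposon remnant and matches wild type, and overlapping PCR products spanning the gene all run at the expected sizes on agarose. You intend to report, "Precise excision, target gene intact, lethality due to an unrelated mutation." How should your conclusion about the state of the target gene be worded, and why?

Your read is good evidence that the original insertion site has been restored. Because it is centred there, however, it reaches only about 300 bp towards the gene, leaving at least 2 kb unread. That remainder has been checked only on agarose, which would reveal a sizeable deletion or insertion but pass a substitution or a change of a few bases.

Whether that gap matters depends on what else the crosses could have done. Transposase inserts elements as well as removing them, and P elements often hop locally. One could land in the neighbouring gene and leave again, creating a small footprint or deletion while the original site is repaired cleanly. White eyes show only that marker function was lost, so such a line would pass all your tests. Error-prone repair synthesis could also leave a change beyond the read. These events are uncommon, but you have singled out the one lethal line in 150, which selects for uncommon events. Having no reading frame makes the gene more tolerant, though a small lesion could still disrupt its promoter, processing or folding.

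The balancer carries a wild-type copy that could mask a deletion, but that requires mis-sorted or contaminated material, and your embryos are stated to be homozygous. Keeping stocks at 25°C is ordinary and adds no particular concern. The chromosome itself could well carry a distant lethal, either pre-existing or newly induced. That may be the likeliest explanation, but nothing you have done maps the lethality, and the viable parent does not show that the gene is dispensable.

Report: "The insertion site is restored to wild type across the 600 bp sequenced. PCR detects no gross alteration of the target gene, but small mutations in its unsequenced portion are not excluded. The cause of lethality is undetermined." I am confident that the evidence goes no further. A hidden lesion is only a risk, but sequence the whole gene and promoter against the parental chromosome before calling it intact.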